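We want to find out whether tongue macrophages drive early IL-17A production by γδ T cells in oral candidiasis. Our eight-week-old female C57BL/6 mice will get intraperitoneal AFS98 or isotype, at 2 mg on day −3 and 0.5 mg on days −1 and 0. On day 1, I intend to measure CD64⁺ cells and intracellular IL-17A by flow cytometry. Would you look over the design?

Put Langerin in your panel and judge the treatment by the loss of Langerin⁺ dendritic cells. Your regimen depletes them, with no clear drop in total Langerin⁻ macrophage-like cells. Expect fewer IL-17A⁺ γδ T cells as well, a result your present design would credit to macrophages without justification.

1. Gate live CD45⁺CD11c⁺MHCII⁺ cells and divide them by Langerin and CD11b. Abandon the CD64 definition, because Langerin⁺ dendritic cells in uninfected tongues stain strongly for it too.
2. Split each Langerin⁻ subset into Ly6C⁻CCR2⁻ presumed residents and Ly6C⁺CCR2⁺ recruits, since incoming cells could mask a resident loss.
3. Use beads to obtain numbers per tongue, and compare each population with infected isotype controls. Infection lowers Langerin⁺ numbers even without antibody.
4. Add uninfected antibody and isotype groups, because recruits can come to resemble residents.

If residents decline, describe the IL-17A result as following broad depletion. If they persist, describe the depletion as selective within that gate. In either case, make Langerin-specific depletion your next experiment to test the dendritic cells' own contribution.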